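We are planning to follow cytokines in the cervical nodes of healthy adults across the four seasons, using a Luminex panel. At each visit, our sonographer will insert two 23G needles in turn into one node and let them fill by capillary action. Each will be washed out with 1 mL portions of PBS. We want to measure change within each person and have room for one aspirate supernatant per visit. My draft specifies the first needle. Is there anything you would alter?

Make needle two's initial 1 mL wash your default, unpooled, at every visit. With only microliters collected, weak recovery can push cytokines below detection and imitate seasonal change. First passes tend to be poorer and more erratic. Spin at 400 g for five minutes and freeze the supernatant at −80°C.

Redness alone shouldn't disqualify it. Test blood's contribution by processing a matching needleful of finger-prick blood identically and counting cytokines detected only in the aspirate.

Support for this choice is limited, so pilot both needles on Luminex, comparing that count, abundance, and agreement between donors.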